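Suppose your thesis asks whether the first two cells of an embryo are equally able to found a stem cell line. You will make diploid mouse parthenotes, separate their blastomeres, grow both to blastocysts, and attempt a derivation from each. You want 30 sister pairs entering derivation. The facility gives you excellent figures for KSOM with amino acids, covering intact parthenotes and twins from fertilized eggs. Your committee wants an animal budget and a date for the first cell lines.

Both answers depend on getting two blastocysts from one parthenote, and the facility has never measured that. Separated parthenote blastomeres can largely fail in KSOM(aa) that supports both of the groups it has measured. They can look perfectly healthy after splitting, and you may still have almost nothing to plate.

So first, start with a commercial single-step human IVF medium. Take SAGE 1-Step, and add at least one alternative from G-TL, Global, CSC or GM501. None is an established winner.

Second, compare them on split parthenotes themselves. This is the step I most want you to remember. Allocate about 25 pairs to each medium from shared activation batches. Include intact parthenotes and, ideally, split fertilized embryos. If only your split parthenotes fail, change the medium before blaming your technique.

Third, separate within five hours of first cleavage. Give each cell 75 µL in a round-bottomed 96-well plate, and leave it for 72 hours at 37°C under 6% CO₂ in air, with no oil or medium changes.

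Fourth, tally pairs with two, one or no blastocysts. Call the fraction with two q, and take its lower confidence bound. You need 30/(a × s × q × r) oocytes, where a is the fraction becoming diploid 2-cell embryos, s is pair survival after splitting, and r is pair recovery through plating. Halve q, and you double your animals.

Fifth, stain some pairs for NANOG, SOX17 and CDX2, and divide the higher sister's count by the lower. Expect roughly two for epiblast and one for trophectoderm, so imbalance alone doesn't mean poor culture. Small counts inflate ratios, so compare with random binomial partitioning and list zeros separately.

This warning comes from one laboratory using B6C3F1 oocytes, homemade medium and atmospheric oxygen. We don't know the cause, or whether commercial KSOM(aa) or low oxygen would behave differently. Measure your own yield, and then give your committee its date.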